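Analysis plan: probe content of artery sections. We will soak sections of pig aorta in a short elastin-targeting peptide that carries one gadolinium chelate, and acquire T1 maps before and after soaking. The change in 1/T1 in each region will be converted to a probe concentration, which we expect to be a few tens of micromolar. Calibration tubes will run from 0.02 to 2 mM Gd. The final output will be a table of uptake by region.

Calibration. The relaxivity of such a peptide can double across our tube range. One fitted slope would then overstate the dilute value, and uptake could come out at half its true size. We will therefore calculate r1 = [1/T1(tube) − 1/T1(blank)]/c for each concentration, in triplicate with replicate blanks, with T1 in seconds and c in mM Gd. Tubes will match the imaging field and temperature and mimic the tissue, including binding. If r1 holds within error, we will use one slope. Otherwise we will report each value with its concentration and convert using those nearest tissue levels.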